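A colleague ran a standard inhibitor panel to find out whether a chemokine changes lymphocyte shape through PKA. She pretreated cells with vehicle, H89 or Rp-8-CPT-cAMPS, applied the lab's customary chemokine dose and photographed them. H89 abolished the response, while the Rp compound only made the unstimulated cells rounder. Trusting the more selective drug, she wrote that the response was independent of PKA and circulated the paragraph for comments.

The paragraph should say "unresolved" for now. H89 competes with ATP, but Rp competes with cAMP, which stimulation can increase. Roughly, IC50 = Ki × (1 + [cAMP]/Ka), with Ki the inhibition constant and Ka the cAMP concentration for half-maximal activation. Enough antagonist for a resting cell can be too little for a stimulated one.

The most valuable repeat uses less chemokine. She should leave Rp unchanged and run a descending series that includes a third to a quarter of her customary dose, choosing a level where vehicle cells still respond clearly. Coated and soluble ligand each need their own series.

At about five minutes, she should calculate roundness as 4 × area/(π × major axis²). Because inhibiting PKA rounds resting cells, the quantity to compare is the difference between stimulated and unstimulated cells within each treatment.

Next, she should add soluble ligand and image cAMP and PKA biosensors every ten seconds. Gi coupling cannot tell her which way cAMP moves: CXCL12 raises it within tens of seconds in CEM T cells, at least partly through calcium. BAPTA-AM at 20 µM for 30 minutes tests that dependence. Forskolin is a poor substitute, because its large, lasting cAMP increase rounds T cells.

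She should then test cell-permeant Ht31, at 20 µM for an hour, alongside its inactive control at full stimulation. It displaces type II PKA from its anchors, so cAMP cannot outcompete it.

She can conclude that PKA contributes if activation precedes deformation, Rp works with weaker stimulation and Ht31 agrees. Both chemokine doses belong in the report.

This approach rests largely on pharmacology in one line, with competition inferred, so she should check whether PKA really escapes Rp at the high dose. If cAMP stays flat, the explanation does not apply. If cells deform with PKA demonstrably suppressed, she should investigate H89's other targets.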